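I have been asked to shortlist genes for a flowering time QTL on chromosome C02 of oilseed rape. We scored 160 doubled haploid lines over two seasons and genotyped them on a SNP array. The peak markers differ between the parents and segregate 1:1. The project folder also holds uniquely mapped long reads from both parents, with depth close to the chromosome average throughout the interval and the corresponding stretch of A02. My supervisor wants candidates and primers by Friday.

Can I treat this as a comparison between two alleles? In rape, that goes wrong when one parent has had a C segment replaced by a second copy of the matching A segment. An array probe may then report the A sequence as the other allele, so even tidy segregation can come from a locus that one parent lacks. Read depth in that parent would be near zero on C02 and about double on A02.

Here the depth is ordinary in both regions and in both parents. Each parent has both copies, so the question is settled and I can proceed normally.

I will list the genes between the flanking markers and compare their parental sequences, looking for premature stops, frameshifts, splice changes, amino acid substitutions and promoter differences. I will rank them by the likely effect of those variants and by any known connection with flowering. Then I will design C02-specific primers for the strongest variants and type the recombinant lines. The shortlist can go out on Friday, with functional tests to follow.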